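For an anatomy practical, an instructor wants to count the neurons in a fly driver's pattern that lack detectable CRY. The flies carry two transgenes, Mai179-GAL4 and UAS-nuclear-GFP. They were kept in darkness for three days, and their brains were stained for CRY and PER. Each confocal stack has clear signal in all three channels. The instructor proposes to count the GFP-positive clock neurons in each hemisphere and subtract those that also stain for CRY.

Each green clock neuron either stains for CRY or does not. Therefore, N(green, CRY-negative) = N(green) − N(green, CRY-positive).

Using Cry-GAL80 to perform the subtraction would add an assumption, namely that every CRY-positive cell makes enough GAL80 to inhibit its GAL4. That can fail in strongly driven cells, as it does in PDF-positive s-LNvs with DvPdf-GAL4 and one Cry-GAL80 copy.

These flies carry no GAL80, so there is no repression to escape. Both labels are read directly in each cell. Subtract within each hemisphere as proposed, then average across brains.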